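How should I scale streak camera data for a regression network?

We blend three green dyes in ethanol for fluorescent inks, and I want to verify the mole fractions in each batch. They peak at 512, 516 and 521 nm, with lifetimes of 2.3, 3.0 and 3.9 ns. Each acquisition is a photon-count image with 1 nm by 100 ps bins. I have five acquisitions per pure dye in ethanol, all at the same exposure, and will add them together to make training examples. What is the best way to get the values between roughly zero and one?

Best answer: Most people would divide each image by its brightest pixel, and on simulated blends that will probably look excellent. But it lets the network identify your dyes by band offsets of just a few nanometers. Actual blends differ subtly from added images, which can throw fractions off by ten percentage points or more and hide a minor dye.

Give each wavelength its own divisor instead:

1. Remove background, keep 10 ns from each decay's peak, and divide the pure images by their concentrations.
2. Add them with weights spanning all compositions, shuffling replicates. Leveling the channels before this would corrupt your labels.
3. Trim the dim spectral wings, where lifetimes disagree widely between replicates and division would inflate noise. Use those cutoffs everywhere.
4. For each image, simulated or measured, fit a smooth polynomial to peak height against wavelength and divide each decay by its fitted height. Flatten the result for the network.

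Step 4 makes the network read lifetimes. It has not been widely validated, so weigh out a few blends and compare both scalings against their true fractions.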